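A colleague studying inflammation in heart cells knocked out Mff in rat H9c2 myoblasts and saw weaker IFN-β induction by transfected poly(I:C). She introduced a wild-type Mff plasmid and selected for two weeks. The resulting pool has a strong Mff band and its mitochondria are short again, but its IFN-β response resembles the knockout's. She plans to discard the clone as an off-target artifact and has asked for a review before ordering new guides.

She should keep the clone, because this add-back may be a false negative. Stably expressed Mff can become excessively phosphorylated at its AMPK site. That form favors fission, whereas the unphosphorylated form supports MAVS clustering and interferon induction. Neither her band nor her short mitochondria show that signaling function is back. The evidence is thin and comes from mouse fibroblasts, so she should test the explanation in her rat cells as follows.

1. Put full-length, N-terminally FLAG-tagged Mff in a plasmid such as pcDNA3.1. Find the residue corresponding to serine 146, since numbering varies with the isoform.
2. Lipofect the knockout with about 1.25 µg per well of a six-well plate, and do not select. Give parental and knockout controls equal empty vector. Include unstimulated wells, because plasmid DNA can induce interferon.
3. Allow about 24 hours for expression, adjusting the interval with a pilot blot for total and phosphorylated Mff. Keep the cells well fed to avoid activating AMPK.
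4. Transfect 1 µg/mL low-molecular-weight poly(I:C), and measure IFN-β mRNA at about eight hours. Later, the fading parental response can conceal the difference.
5. Divide the phosphorylated Mff signal by total Mff for the parental cells, the transient add-back and the existing pool. Use two-hour treatments with 2 mM AICAR and 20 µM compound C as high and low references. A raised ratio and a slower band in the pool would point to phosphorylation. This is the essential check that her attempt lacked.
6. Accept rescue if IFN-β exceeds the empty-vector knockout and mitochondrial MAVS staining changes from diffuse to punctate.

For a lasting line, she should use the non-phosphorylatable S146A equivalent, with wild-type, phosphomimetic S146D and empty-vector lines beside it. S146A will not restore normal metabolic regulation. An off-target defect becomes a stronger suspect if Mff is well expressed, is not excessively phosphorylated and still fails to rescue.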